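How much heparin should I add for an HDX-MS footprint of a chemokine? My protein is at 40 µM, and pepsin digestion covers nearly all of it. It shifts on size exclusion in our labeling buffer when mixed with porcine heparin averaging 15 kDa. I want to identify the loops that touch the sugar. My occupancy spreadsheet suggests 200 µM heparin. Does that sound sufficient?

Try 8 µM chains instead, which is 0.12 mg/mL, or five chemokines per chain. Your spreadsheet ignores proteins crowding onto the same polymer, which can spread protection everywhere and wreck coverage even at 1:1.

Also prepare samples with zero and 20 µM heparin. Deuterate all three and compare uptake and peptide recovery at 30 seconds or sooner, since a localized footprint may show only early. Use the lowest dose that reproducibly protects distinct regions while preserving coverage. Go lower for global protection and gradually higher for none. Labs report mixed outcomes, so verify this on your chemokine.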